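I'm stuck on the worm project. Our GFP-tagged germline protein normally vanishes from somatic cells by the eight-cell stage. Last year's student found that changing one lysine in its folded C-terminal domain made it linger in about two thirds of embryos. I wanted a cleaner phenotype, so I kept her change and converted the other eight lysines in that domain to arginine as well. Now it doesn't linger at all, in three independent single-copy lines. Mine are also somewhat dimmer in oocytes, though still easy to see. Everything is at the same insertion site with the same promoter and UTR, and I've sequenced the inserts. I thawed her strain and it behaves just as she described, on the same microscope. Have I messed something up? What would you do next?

Probably not. Extra lysine to arginine changes can mask a stabilizing one, since arginine keeps the charge but isn't always harmless. So her site still stands, and more lines won't help. My best guess is that nine substitutions destabilized the fold, so quality control now clears the protein by another route. The dimmer oocytes fit that but don't prove it.

1. Image wild type, hers and yours from the one-cell stage, normalizing somatic signal to starting brightness, to check that lingering hasn't simply become too faint to see.
2. Knock down the normal degradation pathway (zif-1, if that's yours). If wild type persists but yours still vanishes, another route is likely. Loss from the germline blastomeres also supports misfolding.
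3. Rebuild from her mutant, changing only one or two nearby exposed lysines at a time, sparing those that AlphaFold shows making contacts. Keep versions with normal oocyte brightness that linger at least as well as hers.

Meanwhile, her allele is usable, and partial persistence is plausible when other lysines can substitute.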